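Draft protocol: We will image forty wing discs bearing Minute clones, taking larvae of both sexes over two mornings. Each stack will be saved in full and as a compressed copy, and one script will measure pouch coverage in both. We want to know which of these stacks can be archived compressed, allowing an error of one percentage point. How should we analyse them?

Comments: This is a mixed sample, and such samples mislead when the compared sets contain different shares of high and low readers. Minute coverage is lower in males, despite no detectable difference in border death, so comparisons between groups of larvae belong within one sex.

Your discs may well form two clusters. But each disc is compared with itself, so its sex is identical on both sides and cannot be mistaken for a compression error. Proceed with all forty.

1. Calculate loser area divided by pouch area for both versions, using identical settings.
2. Subtract each original's coverage from its copy's.
3. Archive the compressed copy wherever the difference is within one percentage point, and otherwise keep the original.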